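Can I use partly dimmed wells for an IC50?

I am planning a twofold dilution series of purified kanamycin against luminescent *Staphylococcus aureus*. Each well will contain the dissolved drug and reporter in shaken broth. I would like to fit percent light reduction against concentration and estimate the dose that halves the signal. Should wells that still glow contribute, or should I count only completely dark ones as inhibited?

Best answer: Use the whole series. Insisting on background-level light makes sense when screening live colonies for antibiotic production, because a neighbouring organism can dim or brighten the reporter without making a drug. Your reporter is the only organism in the well, so partial dimming tells you about its response to kanamycin.

At a fixed reading time, calculate percent reduction as 100 × [1 − (sample − blank)/(untreated − blank)]. Fit a four-parameter logistic curve to the replicates, intermediate wells included, and report the concentration that halves the light as your luminescence IC50.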